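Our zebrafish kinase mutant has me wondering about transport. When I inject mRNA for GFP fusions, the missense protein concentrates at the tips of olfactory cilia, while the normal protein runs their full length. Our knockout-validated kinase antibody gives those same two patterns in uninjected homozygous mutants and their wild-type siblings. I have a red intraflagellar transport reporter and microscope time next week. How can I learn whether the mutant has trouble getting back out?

Use next week for two-color movies with your existing constructs. An overexpressed GFP fusion can sometimes build up only in its mutant form because tag and mutation interact, and if that were your sole evidence I would ask for another, monomeric tag. Your uninjected fish already answer that concern, because the endogenous mutant protein accumulates with nothing attached.

Inject the lowest dose that gives a usable signal, and image both fusions with the reporter at the same developmental stage. Select cilia that stay still and in focus, then draw kymographs from base to tip. In each channel, measure speed and particles per minute in both directions. Also count the fraction of returning trains that carry kinase. Compare per-embryo summaries.

Normal reporter traffic with less kinase on returning trains would suggest poor loading or retention at the tip. Reporter buildup with reduced return traffic would suggest a general retrieval defect. More kinase heading toward the tip would point to increased delivery. If bright tip signal hides departing particles, follow up with photobleaching to measure turnover of that pool.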